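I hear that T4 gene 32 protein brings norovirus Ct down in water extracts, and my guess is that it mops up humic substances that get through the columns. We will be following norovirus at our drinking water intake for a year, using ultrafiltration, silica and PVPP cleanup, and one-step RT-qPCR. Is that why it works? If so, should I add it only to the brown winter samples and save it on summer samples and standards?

The drop is real, reaching several cycles in at least one purified source water concentrate, where BSA alone barely helps. Your explanation is possible but has not been shown, and the protein might boost clean RNA too. Adding it selectively could therefore manufacture a winter peak. Outcomes also depend on the lab, so compare equally spiked intake extract and clean water, in triplicate, with and without 25 ng/µL, including unspiked and no-template controls. If the extract regains detection or improves beyond replicate scatter, add it to every season's samples and standards. If not, add it to none.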